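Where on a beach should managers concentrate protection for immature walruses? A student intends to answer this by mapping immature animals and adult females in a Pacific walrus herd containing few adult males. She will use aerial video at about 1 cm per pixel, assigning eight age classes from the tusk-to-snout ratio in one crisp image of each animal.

1. How could her map mislead managers?

Some adult resting places could appear to hold immatures. Around a third of assignments change with another equally good or better image, and those starting at 4–15 years tend to be too young.

2. Would broader groups help?

Yes. Using 0–2, 3–5 and 6+ leaves about one disagreement in twenty, though 3–5 may remain slightly overrepresented.

3. What should she do before recommending an area?

She should compare many frames per animal, measure the view most perpendicular to the tusks, and map those three groups.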